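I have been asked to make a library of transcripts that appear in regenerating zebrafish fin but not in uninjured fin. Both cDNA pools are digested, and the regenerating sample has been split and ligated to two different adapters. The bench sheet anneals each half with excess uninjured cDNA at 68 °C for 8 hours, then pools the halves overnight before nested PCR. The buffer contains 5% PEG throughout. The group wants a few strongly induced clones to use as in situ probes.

Will there be enough single-stranded tester left when I pool the tubes? Only hybrids with both adapters amplify exponentially, and they form from those leftovers. This becomes a problem when the first incubation is stretched beyond roughly 18 hours. Annealing has then nearly stalled, and unless the second step is driven harder, for instance with 15% PEG, there may be no library.

Our first incubation is 8 hours, which is the appropriate length for a buffer that stays at 5%. The remaining strands should still pair overnight. Enrichment will be moderate, but we only need a few strongly induced clones. I will follow the sheet as written.

I will denature the two mixtures under oil in the morning, hybridize for the 8 hours, and pool them without melting them again. The next day I will dilute, fill in the ends and run the nested PCR. Once I see product, I will confirm by qPCR that a known regeneration transcript has risen and actin has fallen relative to the starting cDNA, and then clone.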